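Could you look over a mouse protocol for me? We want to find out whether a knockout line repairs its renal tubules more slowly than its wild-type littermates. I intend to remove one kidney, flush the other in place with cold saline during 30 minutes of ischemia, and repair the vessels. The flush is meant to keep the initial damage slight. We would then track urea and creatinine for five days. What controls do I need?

Above all, you need mice with the same vessel incision and repair but no flush, because saline may not keep the damage slight. In young male F344 rats, a cold saline flush causes worse, more prolonged injury than 30 minutes of clamping alone, possibly in part through the extra surgery. Histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C raises urea less than saline over the first three days. Results differ between labs, and mice may respond differently, so check before committing your knockouts.

1. In wild-type mice, compare sham surgery, clamping, repair without flushing, 4 °C saline and 4 °C HTK.
2. Hold ischemia time constant across ischemic groups and pressure constant across flushed groups.
3. Measure urea and creatinine at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5.
4. Review your technique if all three groups with opened vessels do worse than clamping.

Cold HTK is your best starting choice should you need washout. Since your question only requires an injury to recover from, plan the genotype comparison around plain clamping.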